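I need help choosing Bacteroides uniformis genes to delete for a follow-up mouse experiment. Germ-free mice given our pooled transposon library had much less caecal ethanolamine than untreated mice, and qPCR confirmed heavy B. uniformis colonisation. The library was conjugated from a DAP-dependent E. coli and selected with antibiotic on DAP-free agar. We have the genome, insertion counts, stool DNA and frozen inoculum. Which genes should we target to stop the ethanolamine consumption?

Most people would start by searching the genome for catabolic genes, but B. uniformis may not be the consumer. E. coli uses ethanolamine, and your donor could have survived selection and colonised without registering in that qPCR.

Hold off on deletions. Grow the inoculum aerobically on agar with and without DAP, and test the stool DNA for E. coli either way, using germ-free, blank and donor-spiked controls. Confirm hits with donor markers and culture. If the donor turns up, choose genes only after pure B. uniformis reproduces the depletion.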